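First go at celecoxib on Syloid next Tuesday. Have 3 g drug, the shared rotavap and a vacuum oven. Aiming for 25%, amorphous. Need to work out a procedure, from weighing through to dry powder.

Load from boiling ethyl acetate, trying 0.5 g of drug first and scaling up if it's amorphous. Hot evaporation can leave fewer crystals than 40 °C under vacuum, probably by keeping the drug dissolved while it enters the pores.

1. On Monday, book the rotavap and dry the Syloid (244 FP or XDP) at 120 °C.
2. Dissolve 0.50 g celecoxib in 10 mL ethyl acetate in a 100 mL flask.
3. Add 1.50 g cooled Syloid and stir for 30 minutes.
4. Evaporate at atmospheric pressure, vented, with a clean bump trap and the bath around 90 °C, until no liquid is visible. Only then ease the vacuum on. Vent slowly, as the powder flies.
5. Vacuum dry overnight at 40–50 °C under pierced foil, sieve and store over desiccant.
6. Assay the content and check by XRD or DSC, where melting near 162 °C means crystals.

The benefit for celecoxib is uncertain, so compare dissolution with a small 40 °C batch. If the hot batch is crystalline, drop to 20% or add the solution in small portions, drying between them.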